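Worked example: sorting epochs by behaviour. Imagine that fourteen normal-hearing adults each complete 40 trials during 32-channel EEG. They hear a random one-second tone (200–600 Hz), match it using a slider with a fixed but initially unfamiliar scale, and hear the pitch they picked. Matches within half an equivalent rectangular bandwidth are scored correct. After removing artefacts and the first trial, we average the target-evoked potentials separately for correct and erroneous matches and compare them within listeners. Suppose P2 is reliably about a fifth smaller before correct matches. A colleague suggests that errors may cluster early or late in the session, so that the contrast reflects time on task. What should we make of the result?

Consider what your listener's auditory cortex goes through. The first tone is novel and evokes an unusually large response, but you discard that trial. The steepest habituation is over within the first few sounds, after which each target arrives at a new pitch, separated from the previous target by a slider response and feedback. Any further drift over 40 trials is likely to be gradual. Meanwhile, the listener is learning the slider, so errors may well be commoner early, when P2 could be larger. Your colleague's mechanism therefore has the right direction, whereas late errors from fatigue, with a declining P2, would give the opposite result.

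Its size is the difficulty. As a rough and generous illustration, let P2 fall steadily by 30% of its mean across the session, so that the two halves differ by 15%. If 70% of errors but only 30% of correct matches fall in the first half, the averages differ by about 6%. Reaching a fifth would take both a large drift and nearly complete separation of errors from successes. That is unlikely when every trial brings a random target and the tolerance is only about 23 to 45 Hz, so misses should continue well after the scale becomes familiar.

The cortex also responds to the particular tone, and some frequencies may be easier to match. But this has the same limitation: correct and erroneous trials would need very different frequencies, along with a substantial change in P2 across a fairly narrow range.

I would take the result as a real association between the response to the target and the accuracy of the subsequent match, with time on task contributing a small part at most. You can answer your colleague by modelling single-trial mean P2 amplitude against accuracy, trial number and frequency within listeners. I expect most of the difference to remain, although that would not show that a smaller P2 causes better matching.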